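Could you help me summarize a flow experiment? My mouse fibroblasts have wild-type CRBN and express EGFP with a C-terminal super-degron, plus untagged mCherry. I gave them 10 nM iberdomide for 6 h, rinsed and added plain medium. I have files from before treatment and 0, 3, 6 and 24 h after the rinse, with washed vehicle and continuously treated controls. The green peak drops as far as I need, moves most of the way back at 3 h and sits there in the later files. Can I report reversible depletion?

Dismissing your 3 h rise as temporary would mean discarding a sound result. That concern applies after 100 nM to 1 μM iberdomide, when tagged EGFP rebounds and then declines by 6 h even if the cells are washed again. You used 10 nM, where recovery is expected to last, and your later files agree. Go ahead with the ordinary analysis.

1. Gate on mCherry-positive cells in the same way in every file, and export the geometric means of both colors. Avoid gating on EGFP, which would exclude the most depleted cells.

2. Calculate (EGFP − background)/mCherry for each sample. The untagged reference corrects for differences in expression that have nothing to do with the degron.

3. Divide each ratio by that of the washed vehicle control from the same time. This accounts for effects of the rinse and the fresh medium.

4. Report the 0 h value as the depth of depletion. A little over a tenth of baseline is typical at your dose. Check that the continuously treated cells stay low, which ties the return to drug removal.

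5. Plot the whole time course and state the values at 3, 6 and 24 h. A level around 70% that persists to the next day is normal, so a shortfall from 100% is no reason to think the rinse failed.

6. Describe the result as rapid, sustained, partial recovery, using your own percentages. Leave out a recovery half-time, because most of the rise happened before your 3 h sample. You would need earlier samples to measure it.

You need neither extra washes nor a new titration to support this claim. Revisit the dose if you change the tagged protein or move to human or CRBN-humanized cells, which can be much more sensitive. For this line, keep your protocol.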